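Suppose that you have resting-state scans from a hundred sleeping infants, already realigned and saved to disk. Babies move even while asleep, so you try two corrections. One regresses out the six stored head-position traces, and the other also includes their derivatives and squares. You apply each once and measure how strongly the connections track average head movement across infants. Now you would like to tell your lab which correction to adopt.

Can you trust a single execution? Ask where chance could enter. Had you used ICA-AROMA, its random initialization would move the whole cohort's score, and DiCER could enlarge the swing. You would then owe us the mean and range from about ten complete reruns. Our two corrections, however, are fixed arithmetic on stored traces. Ten executions would give ten copies of one answer. So go ahead with the scores you have, bootstrap the infants to put an interval on the paired difference, and check preserved signal as you normally would.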